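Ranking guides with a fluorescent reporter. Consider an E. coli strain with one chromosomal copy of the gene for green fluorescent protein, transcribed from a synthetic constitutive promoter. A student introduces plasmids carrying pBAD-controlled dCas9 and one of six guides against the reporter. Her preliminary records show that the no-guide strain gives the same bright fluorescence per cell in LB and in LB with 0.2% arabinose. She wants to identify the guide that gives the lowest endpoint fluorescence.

She should induce with 0.2% arabinose as usual. That dose causes trouble when it suppresses the target on its own, as can happen with catabolite-sensitive genes such as gusA. Such screens should begin without arabinose and rely on leaky dCas9 expression. Here the reporter is constitutive and the control stays equally bright with the sugar, so the full measuring range is available. Grow all strains with inducer for enough generations to dilute existing fluorescent protein, subtract background, and normalize fluorescence to OD600. Divide the no-guide value by each guide's value and choose the largest ratio.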